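Trifluoroacetic acid is used to release bacterial proteins for mass spectrometry. It serves several species well, but in *Staphylococcus aureus* it gives far fewer peptide identifications than shaking with beads, although killing and protein yield look normal. Incomplete breakage of the wall is a possible explanation.

Formic acid has a similar task, splitting bacterial curli fibres into subunits for blotting. One round usually suffices for cultures, yet fibres in intestinal tissue can need three, perhaps because debris protects them. In each case, something present goes unreported when a treatment is carried over to more stubborn material.

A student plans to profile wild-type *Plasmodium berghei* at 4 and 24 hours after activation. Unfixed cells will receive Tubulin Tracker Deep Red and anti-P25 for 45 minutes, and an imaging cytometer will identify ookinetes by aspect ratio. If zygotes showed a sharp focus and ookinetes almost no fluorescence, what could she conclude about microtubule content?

Her only evidence that the stain works would come from a different kind of cell. A reagent reports just the material that it reaches, so a well-protected target resembles a missing one. Her zygotes are equivalent to the easily extracted species or the cultured fibres, and her ookinetes may be the stubborn sample. To infer microtubule loss would be to overlook the roughly 60 that line each ookinete.

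She could conclude nothing about content, because intact 24-hour ookinetes can keep this nominally cell-permeant dye out. Findings vary among laboratories, so she should test her own cultures. Unlike an extraction, her treatment must preserve cell shape. She should expose one aliquot to 250 µg/mL lysophosphatidylcholine for 2 minutes, wash, and stain at 1:2000 alongside an untreated aliquot. Peripheral fluorescence appearing only after treatment would indicate restricted entry. Even then, only some cells are likely to label, so she should report the proportion and confirm any apparent loss by fixed-cell immunofluorescence or electron microscopy.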